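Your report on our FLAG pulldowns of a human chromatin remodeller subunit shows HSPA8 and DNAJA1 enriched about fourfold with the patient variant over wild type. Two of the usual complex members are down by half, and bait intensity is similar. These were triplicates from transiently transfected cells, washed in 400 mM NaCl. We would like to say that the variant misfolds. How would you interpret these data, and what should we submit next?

The data are consistent with misfolding, but a damaged binding interface could also leave unassembled subunit that attracts chaperones. For now, write that the variant "shows increased chaperone association and reduced recovery of two complex members, consistent with impaired folding or assembly." Similar bait intensity supports the comparison, although overexpression can exaggerate chaperone binding and 400 mM NaCl can strip weakened partners.

Next, submit four biological replicates each of wild type, variant and untagged control, expressed near endogenous levels. Split each nuclease-treated extract between 150 and 400 mM washes. Partners returning at 150 mM would suggest that the complex assembles but is less stable.

To claim misfolding, add limited proteolysis or thermal unfolding of the purified domain. If it won't purify, a cycloheximide chase and solubility western offer indirect support.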